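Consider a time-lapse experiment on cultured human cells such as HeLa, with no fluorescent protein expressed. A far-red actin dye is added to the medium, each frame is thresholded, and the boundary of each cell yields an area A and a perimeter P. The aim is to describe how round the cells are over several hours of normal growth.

A quick analysis would credit the cells with irregularity that the dye may have caused. Circularity is C = 4πA/P². If blebs multiply the perimeter by k at constant area, the measured value becomes C/k². A perimeter 10% longer thus costs 17%, although this is only geometry and the real bias is unmeasured.

We therefore need k to stay near one. The customary dye, SiR-actin, binds tightly and stabilises filaments. Six hours at just 100 nM can leave HeLa cells with blebs and aggregates, and adding verapamil can make them bleb within an hour. Dropping to 30 nM gives a faint signal.

The remaining option is weaker binding, which SiR-XActin provides, with an apparent Kd near 560 nM instead of 6 nM. Lower affinity calls for more probe, so use 0.5–1 µM for two hours at 37°C, without verapamil. It also means rapid washout, so leave the probe in during imaging.

Finally, test whether k is near one by comparing stained and solvent-only outlines in transmitted light over the full duration.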